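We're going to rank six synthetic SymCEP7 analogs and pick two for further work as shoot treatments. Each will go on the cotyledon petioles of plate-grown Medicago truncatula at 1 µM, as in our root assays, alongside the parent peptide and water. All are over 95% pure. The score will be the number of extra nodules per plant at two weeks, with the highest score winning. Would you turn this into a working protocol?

Nodule number does not rise steadily with the amount of SymCEP7 on a petiole. It goes up at 10 pM to 10 nM, is not detectably changed at 100 nM, and goes down at 1 µM, the very dose that promotes on roots. Your screen would therefore use a reference that is inhibiting nodulation, and an inert analog could outscore it. The analogs may or may not share that reversal, so each needs several doses.

1. Grow seedlings at 23°C under 16-hour days in 150 mm plates holding 50 ml of nitrogen-free Fåhraeus agar, sloped at 15°. Position the shoots clear of the surface.
2. Make filter-sterilized solutions of the parent and each analog in water at 100 pM, 10 nM and 1 µM. Allow about 24 plants per solution. If you split the work into rounds, include water and 10 nM parent in every round.
3. Pipette 10 µl onto the cotyledon petioles at four days old, then inoculate the roots with 500 µl of Sinorhizobium meliloti Sm1022 at an OD600 of 0.01. Don't let the first dose slip to the following day.
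4. Bring each droplet back to 10 µl daily for five days.
5. Count 14 days after inoculation. For each peptide and dose, subtract the mean of that round's water group from the treated mean, and calculate a confidence interval.
6. For any analog that promotes at none of these doses, try tenfold steps. Also test it on roots with 500 µl at 1 µM, starting about 48 hours before inoculation, with the parent as a positive control.
7. Rank the analogs by the lowest concentration that clearly adds nodules, then by the size of the gain there. Separate close contenders with further tenfold dilutions, and record any decrease at 1 µM separately.

Advance the two analogs that promote best at low concentration, judged against the parent at those same doses.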